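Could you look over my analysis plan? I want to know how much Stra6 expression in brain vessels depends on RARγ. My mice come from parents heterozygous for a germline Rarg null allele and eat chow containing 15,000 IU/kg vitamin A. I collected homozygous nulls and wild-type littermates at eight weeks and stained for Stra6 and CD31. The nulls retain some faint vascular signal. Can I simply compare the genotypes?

Yes, compare them directly. Residual staining misleads when diet induces a target before its receptor is deleted, because that expression can persist for weeks. One then has to withhold the vitamin, delete, and refeed. Your nulls have lacked RARγ since conception, so they have no earlier RARγ-driven expression to carry over. Keep the chow. Measure the Stra6-positive percentage of CD31-positive vessel length in matched regions, blind to genotype, treating each mouse as one replicate. If the faint signal is specific and above background, read it as expression that arises without RARγ.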